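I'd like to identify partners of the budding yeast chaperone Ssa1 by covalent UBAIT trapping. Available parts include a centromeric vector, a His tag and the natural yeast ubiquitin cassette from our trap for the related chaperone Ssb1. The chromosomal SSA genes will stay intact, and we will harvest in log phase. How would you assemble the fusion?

Many would worry that tagging Ssa1 will deprive the cells of an essential activity, but your untouched chromosomal copies cover that.

My concern is that you are attaching a disposal label to a protein that works in disposal. A label that goes unread on one protein may be acted on promptly when another carries it to the right enzymes.

Ssa1 helps route misfolded proteins to the proteasome, whereas Ssb1 mainly attends nascent chains. Human HSC70 shares that routing role, and natural ubiquitin can cost it nearly every hit while its paralog HSP70 is unaffected, probably through lysine 48 chains. I can only suspect the same in yeast, but it would make Ssa1's clientele look tiny.

Change the cassette to K48R before fusing it to Ssa1's C terminus, and update Ssb1 for any comparison. Prepare a matched version without the final two glycines, plus ubiquitin alone, as controls. Proceed to denaturing purification once a blot shows a ladder for the active K48R bait and none for the truncated one.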